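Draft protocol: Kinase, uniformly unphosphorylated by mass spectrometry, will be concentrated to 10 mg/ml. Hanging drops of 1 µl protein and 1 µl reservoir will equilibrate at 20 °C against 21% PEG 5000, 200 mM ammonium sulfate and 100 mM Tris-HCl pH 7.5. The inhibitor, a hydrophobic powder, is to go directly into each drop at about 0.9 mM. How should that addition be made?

Comments: Mixed phosphorylation is the familiar obstacle with kinases, but your preparation is uniform.

The open step needs a concentrate that survives being mixed into water. Solvents chosen for making a clear stock often let go of the solute when diluted. Here the habitual choice, DMSO, could release enough solid inhibitor into the PEG/salt drop to prevent crystals, making a sound reservoir look useless. A different vehicle can rescue such drops, probably by forming micelles, but support is slim, so compare the two.

1. Mix 250 µl Cremophor EL, 245 µl ethanol, 400 µl PEG 400, 5 µl of 1 M Tris-HCl pH 8.0 and 100 µl water.
2. Dissolve inhibitor at 10 mM in this, and separately in DMSO.
3. Add 0.2 µl per 2 µl drop, with protein-free and ligand-free controls for each solvent.
4. Keep DMSO if it yields crystals with ligand in the omit map. If it precipitates heavily, pursue the Cremophor stock before reducing the dose.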